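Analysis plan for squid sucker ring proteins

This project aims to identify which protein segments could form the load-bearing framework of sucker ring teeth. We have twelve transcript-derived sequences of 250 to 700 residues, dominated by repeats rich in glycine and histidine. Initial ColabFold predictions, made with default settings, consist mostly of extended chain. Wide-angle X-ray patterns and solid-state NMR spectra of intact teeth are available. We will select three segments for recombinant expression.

Predictions like these arise in two stages, with MMseqs2 collecting similar sequences and AlphaFold2 building structures from their alignment. The search can pass over low-complexity matches, leaving repeats unsupported and drawn as coil. We will therefore exclude no segment on the initial models alone.

Our first measurement will be non-gap alignment depth at each residue. Proteins with sparsely covered repeats will be searched, unmasked, with Jackhmmer against UniRef90, small BFD and MGnify, since a sparse default result does not show that similar sequences are absent. Pooled hits will initially be filtered at 50% query coverage and 20% identity. We will overlay the depth profiles to establish whether the repeats gained sequences.

Each new alignment will supply five Amber-relaxed models using eight ensemble passes. Segments whose topology recurs across models and independent runs will be shortlisted, even at a pLDDT around 50. Because this strategy has little validation and can produce spurious solenoids, candidates will be checked against the diffraction and chemical shifts. We will tabulate depth and pLDDT by domain for both searches.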